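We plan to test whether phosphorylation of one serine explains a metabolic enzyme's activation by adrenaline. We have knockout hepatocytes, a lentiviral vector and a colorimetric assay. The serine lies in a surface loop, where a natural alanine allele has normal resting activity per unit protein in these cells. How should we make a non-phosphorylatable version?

Replacing a residue to remove its regulation can also remove its contribution to everyday function, so that a broken enzyme passes for an unregulated one. That reportedly happens at Ser-505 of phospholipase D1, where alanine abolishes basal activity and glutamine is the informative replacement.

For this to mislead you, however, the substitution must damage the resting enzyme. Your natural allele shows that alanine, at this position and in these cells, does not.

Make the usual alanine mutant. Express it and wild type at matched levels, then measure both with and without adrenaline, reporting absolute activities and fold changes. A lost response supports your hypothesis, provided the kinase is still activated and the mutant's phosphorylation falls.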